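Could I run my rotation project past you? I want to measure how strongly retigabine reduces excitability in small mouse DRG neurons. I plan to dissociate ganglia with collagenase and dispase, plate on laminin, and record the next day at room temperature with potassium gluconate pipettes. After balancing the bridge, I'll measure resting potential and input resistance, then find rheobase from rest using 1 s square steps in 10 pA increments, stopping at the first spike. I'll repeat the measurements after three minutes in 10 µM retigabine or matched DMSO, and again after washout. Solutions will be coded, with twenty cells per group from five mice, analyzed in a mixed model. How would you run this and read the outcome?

A small DRG neuron reaching your rig has been cut from its axon, digested and cultured overnight, so its excitability may differ from that in the animal. Still, it should retain Kv7 channels, and both groups share that history. After break-in, dialysis could gradually deplete PIP2 and reduce M-current. I doubt this would dominate over a short exposure, and the matched DMSO group and washout help separate drift from drug action.

When retigabine arrives, Kv7 channels should open at more negative voltages, hyperpolarizing the cell and lowering its input resistance. I considered whether the shifted starting voltage confounds rheobase, but it is part of the effect you want to measure. Holding the cell at its original potential would remove that contribution, so testing from rest suits your question.

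During each one-second step, slow Kv7 channels have time to open, even at room temperature. A treated cell will receive more steps before firing, which could encourage slow sodium channel inactivation, but ordinary pauses between subthreshold sweeps should keep that small. Stopping at the first spike also avoids the aftereffects of repeated firing. Your search has no stated current ceiling, so strongly inhibited cells need not be lost from the analysis.

Three minutes should be adequate with normal perfusion. Retigabine can wash out slowly, so partial recovery would not negate an effect. Small DRG neurons are also diverse, and some weak responders are expected.

I would go ahead as planned, comparing the within-cell change in rheobase between retigabine and DMSO in your mixed model. A larger rise with retigabine, accompanied by hyperpolarization, lower input resistance and some reversal, would support reduced somatic excitability consistent with Kv7 opening. I am fairly confident that the design carries little risk of misleading you.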